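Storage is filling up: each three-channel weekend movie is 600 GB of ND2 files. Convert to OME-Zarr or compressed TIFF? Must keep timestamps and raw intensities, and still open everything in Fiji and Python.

I'd use losslessly compressed OME-TIFF, with one BigTIFF per stage position. It preserves raw intensities and opens readily in Fiji through Bio-Formats and in Python through tifffile. Expect only about 1.5 to 2-fold savings with either format, because camera noise compresses poorly, so test one movie before planning around it.

Convert with bfconvert from the Bio-Formats command line tools: `bfconvert -bigtiff -compression zlib movie.nd2 movie_s%s.ome.tif`. The %s splits the output by position. Keep the original bit depth and skip pyramids, which add size. Avoid LZW, which can enlarge noisy 16-bit images. In Fiji, tick "Use virtual stack" so it doesn't load everything into memory.

Timestamps are the part most easily lost. Bio-Formats normally carries them over as per-plane DeltaT values, but check that these are the actual acquisition times, especially if the run was paused. I'd also use the Python nd2 package to save the frame times and stage positions as a CSV, plus the full metadata, beside each movie, since some Nikon settings won't survive conversion.

OME-Zarr is better if you mostly analyse with Dask or napari, need parallel access, or use object storage. Use bioformats2raw with Blosc and Zstandard compression, and chunks of about one plane. Fiji can read it through the N5 or MoBIE plugins, but test your version first. It can also create huge numbers of files, which slows backups and can hit cluster quotas.

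Before deleting any ND2, confirm that every converted plane matches the original exactly in Python, check channel order, pixel size and the last timestamp, and make a second copy with checksums. If you must retain originals, compress them with zstd and move them to cold storage.

If halving isn't enough, the bigger saving is at acquisition. Where resolution allows, 2 by 2 binning cuts the data fourfold, and slowly changing channels can be imaged less often.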